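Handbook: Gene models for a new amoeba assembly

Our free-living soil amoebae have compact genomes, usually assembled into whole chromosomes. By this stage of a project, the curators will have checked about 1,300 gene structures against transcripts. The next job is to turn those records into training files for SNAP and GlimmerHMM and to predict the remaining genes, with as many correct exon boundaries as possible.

Gene finders learn from the DNA around each training gene, and how much you include can matter as much as how many genes you supply. Kilobase flanks can cost SNAP up to roughly ten points of exon accuracy, while GlimmerHMM may hold steady or gain slightly.

1. Withhold one chromosome for testing and other genes for tuning, so that your choices cannot inflate the final score.
2. Export the remainder with flanks of 250, 500 and 1,000 bases. Adjust coordinates and compare gene lists, so that only length varies.
3. Train both programs on all three exports, since one program's preference does not predict the other's.
4. Predict across the tuning chromosomes, but score only from each tuning gene's start codon to its stop. Outside predictions could be real genes.
5. Count exons with both boundaries right. Divide by reference exons for sensitivity and by predicted exons for specificity, then keep each program's best export.
6. Confirm the ranking on resampled training genes, because support for any particular length is limited and small gaps may be noise. Score the test chromosome once.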